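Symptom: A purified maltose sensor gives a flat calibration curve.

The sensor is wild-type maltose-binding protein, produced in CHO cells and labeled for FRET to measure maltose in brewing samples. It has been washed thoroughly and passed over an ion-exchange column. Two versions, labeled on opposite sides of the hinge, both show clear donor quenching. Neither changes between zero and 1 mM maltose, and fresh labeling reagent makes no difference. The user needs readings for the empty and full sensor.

FRET reports the protein's conformation regardless of which ligand produced it. A flat curve may therefore mean that the blank is already closed. Maltose-binding protein from mammalian cells can apparently retain a host ligand through washing and ion exchange, although maltose itself leaves readily. Relabeling would not fix this. The evidence is sparse, so test the explanation in CHO material.

Measure donor fluorescence with and without acceptor, correcting against a construct lacking the acceptor site. If both versions match the closed structure, suspect an occupied pocket.

Rebuild them with W340A to weaken binding, and extend the titration to 10 mM maltose. With a Kd near 280 µM, occupancy = [L]/(Kd + [L]) gives 97% there, compared with only 78% at 1 mM. Accept the blank as open when the cleft pair gains efficiency, the hinge pair loses it, and both plateau near their predicted changes.

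If the assay requires wild-type sensitivity, try bacterial expression or unfolding and refolding, then repeat that check.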